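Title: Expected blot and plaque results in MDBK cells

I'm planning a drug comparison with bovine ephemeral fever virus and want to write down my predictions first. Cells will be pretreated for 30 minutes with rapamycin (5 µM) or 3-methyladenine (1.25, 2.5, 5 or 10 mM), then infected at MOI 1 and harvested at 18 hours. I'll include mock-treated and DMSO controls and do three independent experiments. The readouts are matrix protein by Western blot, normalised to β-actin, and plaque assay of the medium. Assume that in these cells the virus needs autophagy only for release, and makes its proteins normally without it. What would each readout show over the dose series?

Your two readouts sample different stages: the lysate blot measures matrix protein made and retained, while plaques count infectious virus released. A release defect should therefore separate them.

Toxicity could also lower titres, particularly at 10 mM 3-methyladenine. However, damage sufficient to cut yield severalfold should generally reduce viral protein synthesis too, and is unlikely to explain a decline at the lower doses. Check viability in drug-treated, uninfected wells, since actin normalisation can conceal cell loss. Reduced spread could also lower the blot signal, because MOI 1 initially leaves about 37% of cells uninfected. That effect should be modest by 18 hours, since late-infected cells contribute less protein and retention works in the opposite direction.

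I would predict roughly unchanged matrix protein relative to actin from 1.25 to 10 mM 3-methyladenine, possibly with slight accumulation, while plaque titres fall progressively and may level off. Rapamycin should leave matrix protein about the same and raise the titre if autophagy limits release, or leave it unchanged if autophagy is already sufficient. Mock-treated and DMSO controls should match. Keep the drugs present through harvest, since 3-methyladenine inhibition reverses on washout, and confirm their effects on LC3 flux.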